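To measure how long fishing trips last, analysts cut a vessel's track wherever it reports a position within a port. Some transmitters fall silent around harbor, so genuine visits fail the test and trips merge. The repair is to admit likely visits on looser clues, then corroborate them against landing receipts.

Drug modelers often keep a receptor model only if a known compound sits in it as it does in the crystal. This can eliminate the model best at finding other active compounds, which only testing the oddities would reveal. In each field, a description of the usual success has become an entrance requirement.

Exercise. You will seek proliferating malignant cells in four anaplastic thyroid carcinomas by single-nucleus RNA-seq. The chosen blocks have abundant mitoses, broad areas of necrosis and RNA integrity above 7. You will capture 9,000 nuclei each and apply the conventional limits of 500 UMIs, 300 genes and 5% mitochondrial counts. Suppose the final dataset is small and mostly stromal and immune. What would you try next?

Solution. Start with the entrance requirements. A low mitochondrial fraction, like an in-port position or a familiar pose, is typical of good cases without being universal. Nuclei from dying areas are the likely exceptions here. Excluding them could make a rapidly dividing cancer look sparse and quiet, and another preparation would face the same filter.

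In these tumors, death within the tissue can leave most nuclei mitochondria-rich, including many malignant ones. That group can also be among the most proliferative, a fact that no analogy would predict.

Refilter the existing data at about 50%, treating this as a starting value based on few patients. Cluster, label the high group separately, and subcluster it to inspect lineage, proliferation and inferred copy number. As with unusual receptor models, readmission only earns a test. Look for cleaved caspase-3 in adjacent sections, an independent record comparable to the receipts. Keep populations backed by these checks, discard low-complexity clusters of no recognizable lineage, and compare proliferation results with and without the recovered nuclei.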